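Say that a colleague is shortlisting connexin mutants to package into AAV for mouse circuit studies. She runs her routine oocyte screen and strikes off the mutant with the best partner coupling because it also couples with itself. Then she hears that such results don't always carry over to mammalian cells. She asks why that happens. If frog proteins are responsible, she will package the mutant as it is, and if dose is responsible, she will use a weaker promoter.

The cause is unknown, and the observation comes from one variant in a single oocyte batch at one high dose. Oocyte proteins might restore docking, or heavy expression might expose weak self-docking in any host. She should therefore restore the mutant to her shortlist and let measurement choose the construct. That means testing self-docking in HEK293FT cells through and above her intended expression, beside wild-type, partner and incompatible controls, then confirming by paired recordings in Cx43/Cx45 knockouts. She should package it for a useful expression level at which only partner coupling appears, and redesign if there is none.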